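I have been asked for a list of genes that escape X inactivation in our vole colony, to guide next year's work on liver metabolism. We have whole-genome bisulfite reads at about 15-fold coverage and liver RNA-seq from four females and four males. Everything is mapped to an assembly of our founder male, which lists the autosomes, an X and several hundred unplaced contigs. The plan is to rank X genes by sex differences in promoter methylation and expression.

That ranking assumes females carry every gene on the list. But the founder had a Y, and where did its sequence go? Megabases could be sitting inside the X or an autosome. I would read those genes as silenced in females when they are simply absent.

So linkage comes first, and the bisulfite reads will do. I'll divide each vole's depth by its autosomal depth, then calculate S = 1 − (mean female depth / mean male depth) in windows along every chromosome and for each contig. A whole-X average would hide a block. I must also switch off any filter requiring coverage in both sexes, since it deletes the evidence.

I expect −1 for X-specific sequence, 0 for autosomal or pseudoautosomal sequence, and nearly 1 for Y. Anything above about 0.7 becomes a candidate, to be checked in every animal and confirmed by male-specific PCR. Real Y can score lower, so I'll see where Sry falls and leave borderline regions unassigned.

Only after removing misplaced blocks from both the X set and the autosomal baseline will I rank escape genes.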